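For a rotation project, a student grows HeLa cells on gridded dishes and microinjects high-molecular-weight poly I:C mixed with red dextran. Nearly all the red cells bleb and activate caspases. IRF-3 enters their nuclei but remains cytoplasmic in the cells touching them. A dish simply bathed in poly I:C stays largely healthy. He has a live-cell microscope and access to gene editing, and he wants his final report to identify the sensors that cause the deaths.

**Question 1. Do these observations show that cytosolic sensors act alone?**

No. The needle determines where RNA starts, but not everywhere it is detected. The touching cells provide a leakage control and reveal nothing about endosomes within red cells. The bathed dish is misleading too: TLR3 can signal through TRIF while cFLIP keeps caspase 8 in check. When PKR arrests translation, cFLIP quickly decays and the same signal kills. So far, he can claim only that cytoplasmic delivery induced apoptosis.

**Question 2. How should he find what the injected cells require?**

He should inject wild-type cells and cells lacking PKR, TRIF, both, or MAVS, following each cell from 3 to 24 hours so that delayed death is visible. In HeLa, expect partial protection without TRIF, full protection without both PKR and TRIF, and continued killing without MAVS. Nuclear IRF-3 shows signalling, but IRF-3 is dispensable for this death.

He should also block endosomal acidification for six hours before injection, using 20 µM chloroquine and 20 mM ammonium chloride in separate dishes. Granules positive for G3BP1 and TIAR should persist if PKR still works. These drugs are nonspecific, so naming TLR3 requires deleting it. How injected RNA would reach endosomes is unknown.

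**Question 3. How can he demonstrate cooperation and explain it?**

The decisive step is to stimulate both pathways together. Using PKR knockouts expressing gyrase B–PKR, he should give vehicle, 10 nM coumermycin, 5 µg/ml poly I:C in the medium, or both stimuli. He needs a kinase-dead control and higher coumermycin doses to establish a plateau. External RNA alone should produce nuclear IRF-3 without granules.

Expect little death from external RNA, loss of about half from PKR, and almost complete loss from both. With S as the surviving fraction relative to vehicle, S(both) < S(RNA) × S(PKR) suggests synergy, and the gap should close without TRIF.

Finally, he should blot both cFLIP isoforms and cleaved caspase 8. Cycloheximide or cFLIP knockdown should make external RNA lethal, while extra cFLIP should partly protect doubly stimulated cells.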